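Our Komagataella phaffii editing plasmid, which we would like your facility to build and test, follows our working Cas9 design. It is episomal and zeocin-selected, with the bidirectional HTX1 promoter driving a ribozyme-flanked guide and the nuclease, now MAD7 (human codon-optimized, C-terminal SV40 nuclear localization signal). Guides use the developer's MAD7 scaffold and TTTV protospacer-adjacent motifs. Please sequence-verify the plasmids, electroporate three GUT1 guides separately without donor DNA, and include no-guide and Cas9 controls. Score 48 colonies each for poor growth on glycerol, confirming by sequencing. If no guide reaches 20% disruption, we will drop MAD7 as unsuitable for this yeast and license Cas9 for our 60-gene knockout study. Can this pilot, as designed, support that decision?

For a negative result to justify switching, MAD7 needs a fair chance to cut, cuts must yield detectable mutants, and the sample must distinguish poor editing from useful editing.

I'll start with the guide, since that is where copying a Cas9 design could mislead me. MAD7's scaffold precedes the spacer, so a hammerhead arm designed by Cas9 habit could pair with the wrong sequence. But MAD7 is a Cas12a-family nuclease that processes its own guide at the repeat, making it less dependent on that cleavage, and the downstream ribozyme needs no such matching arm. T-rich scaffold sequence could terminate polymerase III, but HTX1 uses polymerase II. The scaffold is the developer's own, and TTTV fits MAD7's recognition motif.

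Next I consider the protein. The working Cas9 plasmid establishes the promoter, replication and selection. It does not establish that the codon choice and SV40 signal deliver enough functional MAD7 to the nucleus. I need to know whether a negative would belong to the enzyme or to these easily replaced parts, since the proposed conclusion is that MAD7 is unsuitable for the whole species. Neither control varies them, and additional guides or colonies would only retest the same fusion.

General principles take me no further, as SV40 works on many proteins and I could not predict an exception. The missing piece is empirical. Human-codon MAD7 tends to be nearly inactive in K. phaffii when tagged with SV40, yet it can edit efficiently with the nuclear localization signal from the host protein Set7. Codon optimization interacts with that choice, so the gene and signal need selecting together. This has been explored only thinly, and Set7 is not best with every coding sequence.

I would not let this pilot decide the matter as written. I would add a MAD7–Set7 construct already validated in K. phaffii, copied exactly with vendor reoptimization forbidden, and run it alongside the planned plasmid using identical guides and scoring. If that also stays below 20% while Cas9 works, licensing Cas9 becomes a defensible choice.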